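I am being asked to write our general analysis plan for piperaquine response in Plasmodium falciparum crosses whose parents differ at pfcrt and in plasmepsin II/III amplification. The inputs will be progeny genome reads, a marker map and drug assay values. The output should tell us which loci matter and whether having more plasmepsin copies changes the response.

I cannot let a flat scan at plasmepsin stand for no effect. Offspring often carry the amplified parent's markers with a smaller array, and mapping can detect pfcrt while passing over a true contribution from dosage. Each phenotyped offspring therefore needs its own count, which I can get by dividing coverage inside the repeat by coverage in the unique sequence beside it. Background matters too, since added copies lower sensitivity further alongside resistant pfcrt. My plan will require a regression of response on measured copies, with a confidence interval, for every pfcrt genotype and each assay separately.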